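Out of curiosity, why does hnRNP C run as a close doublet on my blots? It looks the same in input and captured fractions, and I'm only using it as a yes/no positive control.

The doublet is almost certainly hnRNP C1 and C2, two splice isoforms from the same gene. C2 carries an extra 13 amino acids, so it runs just above C1. They usually appear at roughly 41 and 43 kDa, depending on your gel and markers, which is higher than their calculated masses of about 32 and 34 kDa. The common antibodies, including clone 4F4, recognise both.

The lower band is normally the stronger one, because cells make about three times as much C1 as C2. The two isoforms share the same RNA recognition motif and assemble together into tetramers on pre-mRNA, so you would expect to capture them in about the same proportions as they appear in the input. Seeing the same pattern in both lanes also argues against the capture having clipped or modified the protein.

For a yes/no positive control, nothing needs changing. Count the pair as one signal, and if you ever quantify it, draw one box around both bands. They may merge on a short run or a heavy exposure, which is harmless. In a figure, labelling them "hnRNP C1/C2" is all the explanation they need.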